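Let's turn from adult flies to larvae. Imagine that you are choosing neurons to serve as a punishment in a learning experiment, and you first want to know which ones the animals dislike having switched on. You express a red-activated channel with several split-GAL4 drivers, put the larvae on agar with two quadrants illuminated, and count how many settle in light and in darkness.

Most people would test the preference score against zero, but that assumes the light itself is neutral. In adults, empty split-GAL4 controls carrying the effector can approach red light even when empty conventional GAL4 controls don't. That evidence is slim and may not extend to larvae, so find out. Cross the matched empty split driver to your effector, treat those larvae identically, and test them in the same sessions. Then test each line's mean minus the control mean. If the controls favour light, an evenly divided plate may be showing the very aversion you wanted.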